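A volunteer sits alone in dim light, watching a nature video. This is the control for a procedure that induces feelings of detachment, but the viewing produces some detachment too, so the procedure seems weaker than it is.

In gene-silencing screens, a non-targeting RNA supposedly marks normal reporter expression. It can lower expression itself, possibly through a chance match to a host gene, making candidates that do likewise seem innocent. Both controls contain some of the effect being sought.

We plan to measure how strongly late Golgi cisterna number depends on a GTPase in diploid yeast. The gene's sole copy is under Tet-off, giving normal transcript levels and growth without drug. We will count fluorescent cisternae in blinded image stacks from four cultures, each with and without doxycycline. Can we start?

Again, the control has had something done to it.

| Control | Built-in intervention | What may be hidden |
|---|---|---|
| Video group | Solitary viewing | Induced detachment |
| Control wells | Added RNA | Reduced expression |
| Drug-free yeast | Promoter swap and allele loss | Missing cisternae |

Cisternae lost during strain construction would never enter our comparison, so we would underrate the GTPase.

The plan needs two more strains, because an unrepressed Tet-off strain can be partly defective despite normal transcript and growth. Include the wild-type parent and an add-back with the gene under its own promoter. Count cisternae in all three, with and without doxycycline. Check that the add-back repairs any untreated deficit, and report that deficit alongside the repression effect and the total loss relative to wild type.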